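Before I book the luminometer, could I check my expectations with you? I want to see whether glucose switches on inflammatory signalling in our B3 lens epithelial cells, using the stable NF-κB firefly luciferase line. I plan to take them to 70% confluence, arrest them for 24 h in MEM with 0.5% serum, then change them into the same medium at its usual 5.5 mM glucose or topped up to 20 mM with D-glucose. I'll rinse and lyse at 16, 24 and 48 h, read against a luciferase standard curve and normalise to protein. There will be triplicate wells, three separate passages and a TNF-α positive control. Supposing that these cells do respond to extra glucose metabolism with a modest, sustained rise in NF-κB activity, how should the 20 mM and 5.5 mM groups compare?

Let me start with what the reporter will see. Firefly luciferase turns over within a few hours in cells, so each reading reflects fairly recent transcription. A brief burst of NF-κB activity could be gone by 16 h, but the sustained rise you're supposing would keep the enzyme elevated at all three harvests. Because you rinse, lyse and supply ATP and luciferin in the assay reagent, differences in cellular energy supply won't drive the light output directly. Normalising to protein takes care of modest differences in cell number, which should be small in 0.5% serum anyway.

The thing I'd pause over is osmolarity, since only one group gets extra solute. You're adding 14.5 mM glucose, so roughly 15 mOsm/kg on a background of about 290, or 5%. To hide your effect, that would have to suppress NF-κB about as much as glucose metabolism raises it. It's a mild shift that cells readily accommodate through volume regulation, and substantial hypertonic stress tends to activate NF-κB, so I don't see it cancelling or reversing the difference.

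Both groups share the serum arrest and the medium change, so any background activation from those is common to them. Compare each 20 mM group with the 5.5 mM group from the same passage and time point. Average the triplicates and treat the three passages as your replicates, bearing in mind that a modest effect may look consistent before it reaches statistical significance. TNF-α will confirm that the reporter responds, probably with a much larger signal than glucose gives.

So go ahead and book it. On your assumption, the 20 mM cells should give modestly more luciferase per milligram of protein than the 5.5 mM cells at 16, 24 and 48 h.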